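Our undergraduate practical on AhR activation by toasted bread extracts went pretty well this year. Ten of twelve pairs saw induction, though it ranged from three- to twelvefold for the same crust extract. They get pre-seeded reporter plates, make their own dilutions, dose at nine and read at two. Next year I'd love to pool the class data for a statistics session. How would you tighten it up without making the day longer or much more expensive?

I'd standardise the dilutions and put the same controls on every plate. Ten of twelve is a good result for a class, and much of that spread probably comes from pipetting and from dividing by a small, noisy vehicle reading. Your five-hour exposure can stay as it is.

Make one batch of extract, freeze it in light-protected aliquots and trial it beforehand. Give each pair a ready-diluted sample that produces about half-maximal induction, plus a positive control such as 100 nM FICZ. They can still make their own four-point, threefold series, including the concentration you supplied, so that comparing the two reveals their dilution error. Keep transfers at 20 µL or more, demonstrate mixing, and match the solvent in all wells, ideally at 0.1% if it is DMSO.

Use a printed plate map with triplicate treatments, six vehicle wells and three cell-free blanks. That takes only 27 wells. Seed from one frequently mixed suspension, fill the outer wells with PBS, and let plates settle for 20 minutes before incubation. Dose and read in the same order, using one batch of room-temperature substrate and a fixed wait before reading.

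Have students add doses to the existing medium, since fresh medium can itself activate AhR, even after dark storage, making fold induction smaller and more variable. In your trial, check the vehicle wells with the antagonist CH223191 at 10 µM. If their signal drops sharply, try replacing the medium with warm PBS for the exposure, checking that the cells stay attached for five hours.

Collect raw counts in a shared spreadsheet, one row per well, with pair, treatment, dose and times. Agree on exclusions beforehand, such as a positive control below threefold. This also helps explain failures: a flat positive control points to cells, detection or high background, whereas a working supplied sample beside a flat series points to dilution. A drop at the top dose suggests toxicity, so have them check those cells under the microscope.

For the statistics session, use log2 fold induction and treat each pair as one replicate, since their wells are technical repeats. Students can then test whether normalising to the positive control reduces the spread. Keep this year's results too, so they can judge whether the changes helped.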